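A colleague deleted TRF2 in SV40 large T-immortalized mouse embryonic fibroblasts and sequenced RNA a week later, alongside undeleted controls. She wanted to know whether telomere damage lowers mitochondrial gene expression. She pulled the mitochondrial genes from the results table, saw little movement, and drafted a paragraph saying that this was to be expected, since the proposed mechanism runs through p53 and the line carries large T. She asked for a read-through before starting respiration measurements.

Data like these arise when many chromosome ends lose their protection and signal damage for days, in cells that still have the p53 gene. Large T restrains the protein well enough to immortalize them, but so strong a signal probably activates enough p53 to drive transcription. Such cells can induce p53 targets and stop proliferating. The draft therefore rests on an assumption that her own data can test.

1. Confirm that the line has no known genetic loss of p53. If p53 is only inhibited, expect Cdkn1a and the p53 target set to be clearly up after a week of uncapping. Expect Mdm2 to rise too, by a less certain amount.
2. Measure the size of the response by quantitative PCR against the undeleted controls, and confirm that TRF2 and its partner RAP1 decline.
3. Plate a colony assay. Cells that escape deletion can overgrow the culture and dilute the signal.
4. Rank all genes by their signed test statistic, and test for enrichment of the Hallmark p53 set and a senescence set. Look for Mdm2 and Gdf15 to agree with Cdkn1a, which can rise without p53.
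5. Rewrite the paragraph in light of that test, which matters most here. If the targets are up, she should say that mitochondrial genes changed little despite their induction. An inactive pathway would then be an unsupported explanation.
6. Repeat the negative result in nonimmortalized fibroblasts if possible, since large T may still dampen the response.
7. Divide respiration by citrate synthase activity, a proxy for mitochondrial mass. Arrested cells enlarge, which alone can raise respiration per cell.

The evidence behind this expectation is narrow and supports a direction only. Showing that the induction depends on p53 would require removing p53 and repeating the measurement.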